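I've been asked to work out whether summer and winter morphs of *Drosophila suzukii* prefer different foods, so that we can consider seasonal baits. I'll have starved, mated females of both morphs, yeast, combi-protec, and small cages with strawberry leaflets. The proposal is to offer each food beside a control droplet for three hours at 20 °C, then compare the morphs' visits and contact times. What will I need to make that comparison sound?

Every preference score will be relative to the control, so I have to settle that first. I'd like to treat agar and water as equally empty, but they aren't. In this setup, both morphs visit agar five or more times as often as water and give it over ten times the contact. That knowledge comes from a single laboratory strain, and the cause hasn't been pinned down.

This could distort my seasonal story. Winter morphs strongly favor yeast over agar, summer morphs don't clearly do so, and combi-protec doesn't clearly beat agar in either. I could easily write that summer flies are indifferent to yeast. Yet the averages lean toward the foods, about twofold in contact time, and an unclear difference doesn't show equality.

So each morph needs each food against agar, each food against topped-up water, and agar against topped-up water. At about eight arenas for each of five pairings, that's forty per morph. I have no grounds for declaring either blank the more faithful one.

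I'll make every droplet 20 µl and start with 12% agar, as softer gels might not act the same way. Before adding flies, I'll check that it holds its form for the full session. Winter morphs choosing yeast over agar will be my positive control, which only demonstrates sensitivity to a big preference.

Could I correct the scores using the agar-versus-water result? No, because winter morphs mostly ignore agar once either food is beside it. There is no fixed background to remove. I'll test the morph difference directly within each pairing, and add yeast against combi-protec before claiming that either morph ranks one above the other.

If my blanks draw similar responses, I'll go on with replenished water. If agar wins and changes a food's verdict, I'll show both sets of results and try an inert bead to see whether any object gets that response. I won't recommend seasonal baits on a difference that appears with only one blank.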